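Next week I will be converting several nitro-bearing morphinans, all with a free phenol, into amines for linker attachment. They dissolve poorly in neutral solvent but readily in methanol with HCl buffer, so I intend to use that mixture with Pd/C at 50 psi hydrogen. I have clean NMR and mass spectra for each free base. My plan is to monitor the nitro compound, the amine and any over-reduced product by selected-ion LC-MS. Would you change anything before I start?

The HCl buffer deserves attention, because it can supply chlorine as well as dissolve your compounds. A nitro-substituted phenolic morphinan can emerge from these conditions partly as a monochlorinated amine, probably substituted on the phenol ring. Your three selected ions would miss it entirely, and you cannot count on Pd/C to strip the chlorine off.

Dissolve the free bases in an acetic acid system instead, and try each hydrogenation on a small portion first. Avoid converting them to hydrochloride salts, which would bring chloride back.

Collect full scans in positive mode. If any substrate does end up being run in HCl, extract the ion 33.96 above its protonated amine. A separate chromatographic peak containing that ion and another two units higher, at roughly 3:1, indicates one chlorine. Remove such material before attaching linkers, since its amino group can react too. Also look for hydroxylamine at +16 and over-reduction at +2.

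Support for this chlorination is narrow, so it may not affect every member of your series. Only checking each crude will tell you.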